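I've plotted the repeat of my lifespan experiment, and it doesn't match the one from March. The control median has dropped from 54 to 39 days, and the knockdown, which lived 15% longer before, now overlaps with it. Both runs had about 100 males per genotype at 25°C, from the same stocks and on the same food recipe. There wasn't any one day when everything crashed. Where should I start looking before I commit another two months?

Start with why the controls lost 15 days. A 28% drop is well beyond sampling noise with 100 flies, and whatever shortened their lives could have masked the knockdown's benefit. My first bet is the actual temperature at the vials.

In the order I'd check:

- Temperature. Running 2 to 3°C warm could explain much of this without a crash, and would also alter GAL4 activity if you use it. Put an independent logger on that shelf for 48 hours, then recalibrate or move.
- Food and humidity. The same recipe can hide a new yeast lot, longer cooking or drier vials. Ask whoever makes it, and look for food shrinking from the walls. Aim for 60% humidity, food under two weeks old and flips every two days.
- Rearing and handling. Compare larval crowding, parental age, CO2 exposure and flies per vial. Smaller adults suggest crowding, which seeding equal numbers of eggs will fix.
- Stock health. Look for slimy food and mites. Viruses can be invisible, so if nothing else turns up, bleach embryos and allow two generations to recover.

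The quickest clue is to replot both runs by vial. A similar curve compressed in every vial suggests temperature or diet. Extra early deaths with a nearly normal maximum suggest handling or poor rearing, while a few bad vials suggest drying or contamination. Check that escapees and stuck flies were censored the same way, and ask whether anyone sharing the incubator saw shorter lifespans.

Also confirm by qPCR that the knockdown still works, since stocks can get contaminated or lose a transgene. March could have overestimated the effect, so see whether it holds with vial as a random effect.

Then run two independently reared cohorts a week or two apart, each with 100 to 150 males per genotype in coded vials of 20, including background-matched controls. If controls return to the 50s and a verified knockdown still overlaps, treat the original extension as unreplicated.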